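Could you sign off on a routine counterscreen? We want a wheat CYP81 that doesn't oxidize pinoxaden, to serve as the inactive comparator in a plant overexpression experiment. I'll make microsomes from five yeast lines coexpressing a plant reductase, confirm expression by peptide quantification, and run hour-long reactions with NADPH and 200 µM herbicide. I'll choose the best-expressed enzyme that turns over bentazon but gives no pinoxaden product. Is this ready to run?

You are selecting for a missing signal, using one kind of measurement. Any selection like that collects the method's misses along with the true negatives, and checks made with a different substrate cannot tell you which you have picked.

In your case the misses are a known possibility. Wheat CYP81s that work on other herbicides can look inactive on pinoxaden in microsomes and still oxidize a little of it in living yeast. The extra time in culture may be why, but that hasn't been tested. Your comparator could meet every criterion and yet have the activity it is supposed to lack, which might narrow the contrast between your plant lines.

Add one stage before you choose. Take every microsomal negative, however well expressed, and feed pinoxaden to induced cultures for 24 hours. Run empty-vector yeast beside them and compare the supernatants by LC–MS, looking closely for minor oxidized products. Put a known pinoxaden oxidizer through both assays, because bentazon cannot validate either for this purpose. Reject any candidate that makes product above background in either format, and choose among those that stay blank where the pinoxaden control gives a peak.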